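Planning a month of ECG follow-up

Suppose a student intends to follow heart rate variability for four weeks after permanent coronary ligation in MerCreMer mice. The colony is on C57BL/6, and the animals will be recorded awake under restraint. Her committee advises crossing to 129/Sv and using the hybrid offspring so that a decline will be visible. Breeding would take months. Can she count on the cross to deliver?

She cannot count on it without a pilot, although it is the first thing to try if her own line shows no decline. Under restraint, homozygous MerCreMer mice on C57BL/6 change little after ligation. Their heterozygous hybrids begin with three to four times the variability and lie roughly 60–80% below unoperated controls from about day 3 to day 28. That figure includes any effect of the operation, so the gap against shams may be smaller. Findings also vary among laboratories, which is why she should test her existing colony first.

1. Obtain ECGs from infarcted and sham C57BL/6 mice. Stored recordings will serve. Otherwise, record for ten minutes on day 7, handling both groups alike.

2. Extract the RR intervals between normal beats. For each mouse, calculate SDRR, their standard deviation. Then calculate RMSSD by squaring each difference between successive intervals, averaging the squares and taking the square root.

3. Compare the groups. If variability is clearly lower after infarction, keep C57BL/6 and skip the breeding.

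4. If it is not, confirm that the ligations produced infarcts and that the groups were large enough to reveal a useful difference.

5. With both confirmed, pilot infarcted and sham C57BL/6 × 129 F1 mice. About half of infarcted hybrids die, so eight survivors require 16 to 20 ligations.

6. Judge the pilot by the fall against shams and by survival. A high starting value does not by itself promise a response to infarction.

7. Schedule the main recordings, for example ten minutes on days 3, 7, 14 and 28, with shams throughout. Omit day 1, when the heart is slowed and the effects of surgery and buprenorphine overlap with those of the infarct.

She should then commit the full cohort to the line that shows a clear decline, with acceptable survival, in her own recording room.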